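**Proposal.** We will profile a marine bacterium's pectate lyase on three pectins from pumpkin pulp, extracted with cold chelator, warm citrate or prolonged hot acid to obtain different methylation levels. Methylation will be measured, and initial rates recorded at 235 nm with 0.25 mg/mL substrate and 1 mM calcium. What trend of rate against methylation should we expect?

**Review.** The treatments that set your variable can alter other things too. If the assay responds to one of those, the most altered sample will stand out for the wrong reason. Hearing tests have this trouble: listeners asked about a pitch glide's direction answer partly by its height, so high falls get labelled as rises.

Hot acid shortens pectin while removing esters. Shorter commercial pectins often give higher lyase rates, so I suspect your acid extract will look too good, exaggerating any preference for low methylation. That link is correlational and needs checking with your materials.

I wouldn't interpret any trend yet, because chain length can predict activity better than methylation. Obtain size-exclusion profiles, then compare size-matched preparations, or build a panel of about fifteen in which size and methylation vary separately and fit both. Methylation also often changes Km more than Vmax, so the trend could flatten or invert with concentration. Please add curves from 0.01 to 2 mg/mL for three size-matched pectins.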